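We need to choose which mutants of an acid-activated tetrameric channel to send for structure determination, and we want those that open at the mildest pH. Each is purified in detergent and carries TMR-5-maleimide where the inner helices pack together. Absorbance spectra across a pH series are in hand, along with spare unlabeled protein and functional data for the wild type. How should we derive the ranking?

Most people would rank the midpoints of A520/A554, taking loss of the 520 nm band as opening. But that band counts stacked dyes, whose abundance depends on both meeting and aligning. A tight gate can hinder alignment of nearly linkerless dyes, so opening may increase stacking. The ranking could then rest on swapped states or displaced midpoints. Evidence for this reversal is narrow and its mechanism unproven, so check the band in known open and closed states.

Energy transfer between identical dyes needs no contact. This homo-FRET has an R0 near 44 Å and depolarizes emission, so separation raises anisotropy. The procedure follows from that.

1. Transfer requires a neighbor. At labeling fraction p, the fraction of tetramers with k dyes is C(4,k)p^k(1−p)^(4−k). Prepare each variant at p = 0.05, where about nine tenths of labeled channels have one dye, and p = 0.5, where about three quarters have several.

2. Titrate both, recording the absorbance ratio, mean emission wavelength and r = (IVV − G·IVH)/(IVV + 2G·IVH). Here G = IHV/IHH, and V and H give the excitation and then emission polarizer orientations.

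3. Lone dyes report local effects, so require nearly constant sparse anisotropy. A shrinking gap between sparse and heavy samples then suggests separation.

4. Quenching or transfer to dark dimers can also raise r, so confirm that mean lifetimes hold steady across labeling and pH.

5. Fit anisotropy decays with two exponentials, sharing the slow tumbling time between labeling levels at each pH. Unresolved fast transfer appears as missing initial anisotropy.

6. Fit a separate sigmoid to each readout, and compare the wild-type midpoints with function.

Among mutants passing these checks, choose those with the highest anisotropy midpoint pH. Do not convert r into gate widths without modeling dimers and mixed labeling.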